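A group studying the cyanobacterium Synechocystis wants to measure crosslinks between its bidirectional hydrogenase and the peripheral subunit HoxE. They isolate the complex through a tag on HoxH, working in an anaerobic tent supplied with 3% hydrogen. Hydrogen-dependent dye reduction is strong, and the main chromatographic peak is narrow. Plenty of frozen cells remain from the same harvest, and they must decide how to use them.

**Question 1. Do these results show that the sample suits their purpose?**

No. Dye reduction reports on the hydrogenase module, and a complex uniformly missing HoxE can give a narrow peak. They must look for HoxE co-eluting with HoxH and verify it by mass spectrometry.

**Question 2. Why might the tent work against them?**

Its hydrogen is a substrate that can reduce the enzyme, and protecting cofactors does not guarantee protecting contacts. E. coli formate hydrogenlyase stays active under hydrogen yet loses almost all FdhF, whereas air damages its [NiFe] site but leaves some FdhF attached. Reduction is only a proposed explanation, and HoxE may behave differently.

**Question 3. What should they do with the cells?**

They should thaw one portion, halve it, and purify one half in air and the other in the tent, matching lysis and amine-free buffers. They then compare HoxE divided by HoxH in the complex fractions. If air wins, they should purify and crosslink there despite any lost activity, label the contacts as air-exposed, and make anaerobic protein separately for kinetics.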